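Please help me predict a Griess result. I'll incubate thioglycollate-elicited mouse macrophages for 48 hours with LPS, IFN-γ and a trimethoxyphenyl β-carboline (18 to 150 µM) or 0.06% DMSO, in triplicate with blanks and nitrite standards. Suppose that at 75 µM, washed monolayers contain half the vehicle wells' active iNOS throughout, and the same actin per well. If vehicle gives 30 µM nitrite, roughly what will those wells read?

Your Griess reading reflects nitrite accumulated over the whole incubation, so it should follow active iNOS integrated over time, provided substrate lasts and a similar share of the NO ends up as nitrite. Since you specify half the active enzyme throughout, the starting expectation is half the production.

One concern with a β-carboline at 75 µM is that it lowers nitrite by killing macrophages. Explaining a halving that way would require losing about half the cells, which is hard to reconcile with equal actin per well after washing. Actin isn't a perfect viability measure, but your active iNOS figure is already per well, so there is no further cell-loss correction to make.

Arginine depletion could compress the difference if the vehicle wells ran out first. However, standard DMEM or RPMI supplies roughly 0.4 to 1.1 mM, whereas 30 µM nitrite plus the accompanying nitrate accounts for perhaps 50 to 80 µM. Macrophage arginase takes some too, but it would need to remove most of the remainder to erase the proportionality.

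The compound also stays in the supernatant you assay, so it could add colour or divert nitrite under the acidic Griess conditions. Simple β-carbolines absorb mainly in the ultraviolet, well away from 540 nm, and sulfanilamide is present in a hundredfold or greater excess to compete for nitrosation. I would expect little interference, and a nitrite standard made in medium containing 75 µM compound would check it easily.

I would predict about 15 µM nitrite in those wells, roughly half the vehicle value after subtracting the medium blank.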